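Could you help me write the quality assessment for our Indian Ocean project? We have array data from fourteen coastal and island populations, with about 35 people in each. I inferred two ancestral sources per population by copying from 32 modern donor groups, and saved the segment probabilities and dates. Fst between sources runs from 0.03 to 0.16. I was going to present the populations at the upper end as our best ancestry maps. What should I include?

Hold off on that ordering. Your model separates sources through their donors, so even your most divergent pair could be poorly resolved. Across real populations, source Fst can tell you almost nothing about expected accuracy.

First, give each segment to its likeliest source, and put aside fits leaving one source nearly empty. Calculate Weir–Cockerham Fst from both sources to all 32 groups, using each site's actual counts and a ratio of sums.

Then call a group's two distances A and B, and average (A − B)² / [0.5(A + B)] over groups. This is Rst, and it should guide your ranking. Equidistant donors add nothing to it.

Beside it, report expected accuracy. With X = X₁ + X₂, the summed haplotype probabilities at G positions, use [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G + 2ΣX₁X₂]. If both statistics are low despite substantial Fst, suspect your donors.

Where Rst is lowest, see whether one group is closest to both sources, and get independent dates. Treat Rst as a rough warning, since its evidence base is narrow. You can test for inflated accuracy by simulating mixtures and removing their real sources from the donors.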